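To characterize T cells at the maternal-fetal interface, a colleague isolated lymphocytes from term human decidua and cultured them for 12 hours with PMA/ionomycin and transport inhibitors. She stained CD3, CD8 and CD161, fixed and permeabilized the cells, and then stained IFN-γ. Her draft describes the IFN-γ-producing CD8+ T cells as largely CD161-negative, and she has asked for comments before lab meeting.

That conclusion is premature. PMA/ionomycin reduces surface CD161, apparently by sending it into the cell, so staining before fixation makes positive responders look negative. She should repeat the experiment with anti-CD161 added after permeabilization, in the same mix as anti-IFN-γ. Clone DX12 still detects it after Foxp3 buffer treatment. She can then report the CD161+ fraction of producers as surface and intracellular signal combined. Evidence is limited and recovery may be partial, so she should compare both staining orders against matched unstimulated cells.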